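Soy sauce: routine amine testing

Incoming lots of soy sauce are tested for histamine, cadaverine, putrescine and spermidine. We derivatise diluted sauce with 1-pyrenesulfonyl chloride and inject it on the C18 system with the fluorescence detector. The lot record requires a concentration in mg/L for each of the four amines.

Fully labelled histamine can appear as three widely spaced peaks of identical mass, while each linear amine appears once. Evidence is sparse, so verify this locally.

1. React with a few hundredfold reagent excess (about pH 9.6, 60 °C, 15 minutes), then add proline to quench. Reaching pH 10 costs signal.
2. Set excitation to 350 nm and emission to 486 nm, because multiply labelled amines, histamine included, form excimers.
3. Examine complete runs of single amines against a reagent blank, because early histamine peaks resemble contaminants. Require excimer emission and growth with concentration. If possible, confirm m/z 640, since 376 indicates a missing label.
4. Resolve cadaverine from the histamine peak just behind it to at least 1.5, because overlap inflates cadaverine.
5. Total every confirmed histamine area in standards and sauces, because individual shares may vary.
6. Compare spiked-sauce and pure-standard slopes, because matrix can cut response severalfold despite an internal standard. If they differ, use standard addition before extraction and divide intercept by slope, allowing for dilution.
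7. Measure recovery with independent spikes, because losses can survive calibration.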